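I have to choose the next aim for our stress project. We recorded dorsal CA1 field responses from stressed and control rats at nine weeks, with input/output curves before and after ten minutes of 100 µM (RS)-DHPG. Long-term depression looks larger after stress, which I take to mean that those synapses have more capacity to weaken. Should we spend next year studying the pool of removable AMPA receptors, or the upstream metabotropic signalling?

Your recordings cannot yet guide that choice. At 100 µM, depression is only around half its maximum, since the EC50 is roughly 120 µM dorsally and 70 µM ventrally. Greater sensitivity and greater capacity would both produce your result.

In both groups, expose separate, position-matched slices to vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM. The last two matter most, because the dorsal maximum takes about 1 mM and 3 mM checks it.

Regress EPSP slope on fibre volley amplitude before treatment and 40 minutes afterwards, and calculate depression as 100 × (1 − gradient after / gradient before). Fit maximum × C^h / (EC50^h + C^h) against concentration C, leaving h free. Test maxima and EC50 values separately using extra sum-of-squares F tests.

A lower EC50 with an unchanged maximum would favour starting with signalling. A higher maximum would support your capacity interpretation, though it would not identify the mechanism.

This dose guidance has little replication, so require well-constrained plateaus with matching top doses, steady volleys, and prevention by combined mGlu1 and mGlu5 antagonists.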